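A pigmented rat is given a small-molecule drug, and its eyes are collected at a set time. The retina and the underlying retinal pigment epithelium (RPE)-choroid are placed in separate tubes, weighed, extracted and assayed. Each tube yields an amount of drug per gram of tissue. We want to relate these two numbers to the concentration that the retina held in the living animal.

Let the true retinal concentration be C and that of RPE-choroid be RC. If RPE-choroid makes up a fraction f of the retinal sample's mass, the assay returns (1 − f)C + fRC. Therefore:

measured/true = 1 + f(R − 1).

Melanin binding makes R large. At R = 200, keeping the error below 10% requires f below about 0.05%. Fresh dissection tends to leave adhering pigment, and replication cannot average away an error that is always positive. Nor can we reliably subtract it, since melanin absorbance detects only about 1% contamination or more.

We must therefore reduce f physically. Sample the ocular fluids in situ, enucleate, and fix for 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin. Open and quarter the eyecup, detach the firmed retina, pick off pigment, and inspect the separation by histology.

Soaking introduces another unknown, recovery, estimated as 100 × fixed/fresh concentration using unseparated posterior tissues from paired eyes. Expect little loss in pigmented eyes, but measure it for your drug, because support is sparse. Pooled recovery cannot establish that each layer kept its share.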